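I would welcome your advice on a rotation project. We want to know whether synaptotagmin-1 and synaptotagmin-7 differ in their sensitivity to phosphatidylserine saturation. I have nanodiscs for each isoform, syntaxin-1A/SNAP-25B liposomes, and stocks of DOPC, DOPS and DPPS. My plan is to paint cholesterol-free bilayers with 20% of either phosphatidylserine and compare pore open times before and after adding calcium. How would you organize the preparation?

Change how you make the bilayers, because DPPS does not dissolve in the decane used for painting. That comes from hands-on experience, without solubility measurements behind it. Using only DOPS would hide your effect: both isoforms work with DOPS, whereas DPPS largely stops synaptotagmin-1 from penetrating and stabilizing pores while synaptotagmin-7 still works.

Suspend each 80:20 mixture at 30 mM in pure water. Combine 5 µl with 1 µl of your t-SNARE liposomes (about 400 µM lipid, 400 nM protein), spread it over the aperture, and vacuum-dry the cup horizontally for 60 minutes. Mount it at once, add 25 mM HEPES, 10 mM KCl, pH 7.4, on the trans side, and press on the cup to clear the hole. Fill cis with 25 mM HEPES, 100 mM KCl, and reseal with a brush dipped in plain decane. When the bilayer forms, exchange the cis buffer and add nanodiscs.

Decane may favor DOPC, so quote 80:20 as the starting ratio. Prepare all four isoform and lipid combinations this way, and record each in 0.5 mM BAPTA or 0.5 mM free calcium.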